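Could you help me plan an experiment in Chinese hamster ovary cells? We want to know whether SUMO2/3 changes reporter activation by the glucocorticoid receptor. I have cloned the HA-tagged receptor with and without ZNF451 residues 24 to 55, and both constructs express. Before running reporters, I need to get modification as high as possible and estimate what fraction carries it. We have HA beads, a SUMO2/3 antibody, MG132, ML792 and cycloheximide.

Your most useful decision is to leave MG132 out of the main experiment. SUMO chains can trigger degradation, which makes the drug tempting, but it can reduce modification by this module. The likely, unproven reason is that SUMO2/3 piles up on other proteins and the free supply runs low.

1. Build an inactive fusion with both SUMO-interacting motifs mutated. A single mutant may retain enough activity in cells to affect your reporter.
2. Express this control, the intact fusion, the unfused receptor and a tagged, noncleavable linear receptor-SUMO2 standard in separate wells for 24 to 48 hours.
3. Give an extra well of the intact fusion 5 µM ML792 for four hours. This blocks the SUMO E1, so true conjugates should vanish.
4. Harvest with no other treatment into cold Tris-buffered saline containing 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide.
5. Capture on HA beads and blot for HA and SUMO2/3, because modification can be missed in whole lysate.
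6. Calculate R = SUMO2/3 signal / HA signal. Your modified fraction is roughly R divided by the standard's R, although receptors carrying several SUMOs push that estimate upward.

The evidence on MG132 is narrow and laboratories disagree, so test your receptor separately. Set up vehicle, MG132 (20 µM, four hours), cycloheximide (30 µg/mL, begun 30 minutes earlier) and both drugs. Measure R, total fusion, ubiquitin conjugates and free SUMO2/3, on a gel that retains small proteins. A joint fall in R and free SUMO with steady total fusion points to depletion. Examine the pellet too, in case conjugates became insoluble. If your receptor really undergoes SUMO-dependent degradation, MG132 may raise the signal, but adopt it only after seeing that gain.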